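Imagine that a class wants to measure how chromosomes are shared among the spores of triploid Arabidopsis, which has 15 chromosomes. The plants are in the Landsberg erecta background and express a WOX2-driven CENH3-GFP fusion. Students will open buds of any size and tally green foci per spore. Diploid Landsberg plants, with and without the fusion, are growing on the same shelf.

**Why might tallies from small buds mislead?**

Meiocytes, tetrad spores and young microspores typically display a single autofluorescent dot, seen in several accessions. In Columbia-0 it fades out at the mid-uninucleate stage, and the fusion shows up only at the late uninucleate stage. Students could record one chromosome where there are seven or eight.

**How should the class choose its buds?**

The window may differ in Landsberg, and labs do not all find the same thing. Image both kinds of diploid with unchanged settings, from tetrads to binucleate spores. Select a stage at which plants lacking the fusion have no dot, while those carrying it mostly show five and never more. This test works whatever structure emits the native light.

**How should the triploid be scored?**

Count through whole-nucleus z-stacks in three replicates of at least 100 spores, alongside the diploid reporter. The tallies approximate the true distribution but sit somewhat low. If late uninucleate spores pass the test, the class should collect only buds containing them.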